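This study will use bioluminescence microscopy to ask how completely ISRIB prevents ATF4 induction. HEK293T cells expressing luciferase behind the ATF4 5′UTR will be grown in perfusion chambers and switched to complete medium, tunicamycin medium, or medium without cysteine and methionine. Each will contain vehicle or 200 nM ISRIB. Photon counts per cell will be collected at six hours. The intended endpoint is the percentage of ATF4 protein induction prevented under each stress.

The customary analysis checks the reporter against a blot under ER stress and then treats photons as protein everywhere, which can exaggerate inhibition in starved cells. Without cysteine and methionine, the reporter rises modestly, and ISRIB can cancel that rise while some induced ATF4 remains. Imaging more cells would not reveal the remainder.

We will therefore calibrate each stress on its own. Chambers from all six conditions will be lysed directly after imaging and probed for endogenous ATF4. Reporter fold induction will be inspected before any rescaling.

Inhibition will be calculated as (stressed − stressed with ISRIB)/(stressed − unstressed), once from chamber-averaged photon counts and once from band intensities. Estimates whose denominator approaches the variation between replicate chambers will be flagged as unreliable. The blot value will be the protein endpoint, and the imaging value will be reported separately as reporter inhibition.

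Full suppression in the tunicamycin chambers will establish that the drug is active. Because the starvation discrepancy rests on limited observations and has not been quantified, we will assume no particular size for it.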